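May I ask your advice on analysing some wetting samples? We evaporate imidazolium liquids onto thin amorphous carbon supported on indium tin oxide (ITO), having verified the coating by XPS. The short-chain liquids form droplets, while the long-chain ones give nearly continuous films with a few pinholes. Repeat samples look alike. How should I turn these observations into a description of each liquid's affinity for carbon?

Look at the floors of those pinholes and the ground between the droplets. Either could now be ITO, because ionic liquids can detach carbon that was complete when you verified it. Repeats would suffer alike, and including such areas probably understates how well carbon is wetted.

Use SEM at about 20,000–100,000× to compare those areas with undosed carbon and bare ITO. Oxide grain texture or pulled-back carbon suggests damage, and an AFM step as deep as the coating strengthens the case. Fresh XPS may reveal indium, but liquid can conceal that signal.

Next, cover 25–200 monolayers for each liquid, with separate ITO controls. A 20 nm coating may give way by 100–200 monolayers, though the evidence is largely qualitative and your images must set the cutoff. Compare the liquids only at a common dose that leaves the carbon whole, staying clear of its edges. Angles from damaged samples describe an altered surface.

Finally, check roughness and whether a film forms before the droplets do. Droplets on a wetting layer need not mean low affinity.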